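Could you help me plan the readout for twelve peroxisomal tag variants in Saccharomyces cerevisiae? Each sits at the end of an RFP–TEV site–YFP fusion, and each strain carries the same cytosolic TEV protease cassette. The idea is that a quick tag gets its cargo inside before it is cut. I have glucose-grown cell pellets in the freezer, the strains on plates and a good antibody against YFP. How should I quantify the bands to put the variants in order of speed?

Grow fresh cultures for confocal imaging. Bands can make very different tags look alike, because cutting can continue after import, probably by protease carried in on its substrate. RFP's location still records which happened first.

Find peroxisomes by YFP, subtract background, and calculate B, their mean RFP brightness over the cytosol's. Weight this by their share of cell volume, v ≈ 0.0085, to estimate the fraction imported: f = Bv/(Bv + 1 − v). Rank your variants by f, highest first, at one protease level that leaves RFP measurable in both compartments.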